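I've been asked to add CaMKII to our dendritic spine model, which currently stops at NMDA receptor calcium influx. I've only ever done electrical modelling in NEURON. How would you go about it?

I'd stay in NEURON and add a small, well-mixed kinetic scheme to the spine head. An NMODL KINETIC block works just like a Markov channel model, with rates depending on concentration instead of voltage. Check ModelDB for something to adapt, then build in stages:

1. Convert current to calcium concentration. Let calcium carry about 10% of the NMDA current into a head of about 0.1 femtolitres. Add buffering and extrusion to give 50 to 100 nM at rest and a decay of roughly 15 to 30 ms after a brief influx.

2. Add 10 to 30 µM calmodulin, with separate fast N and slow C lobes, each holding zero, one or two ions. Avoid calculating fully loaded calmodulin from an equilibrium equation, which can greatly overestimate phosphorylation because brief, limited calcium rarely fills both lobes together. Calmodulin buffers calcium, so reduce your generic buffer accordingly.

3. Add 50 to 100 µM CaMKII subunits, with inactive, calmodulin-bound, T286-phosphorylated and bound, and autonomous states. Let partly loaded calmodulin bind too, since it often binds kinase first and finishes loading there. Take rates from a published model that includes these states. Make phosphorylation depend on the active fraction, because it requires an active neighbour, and slow calmodulin release afterwards.

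4. Add first-order dephosphorylation, initially tuned so that activity decays over several seconds, as it does in spines.

5. Equilibrate without stimulation, then compare a single pulse with 30 pulses at 0.5 Hz with the magnesium block removed, mimicking glutamate uncaging. You should see little resting activity, stepwise accumulation during the train and conserved protein totals.

Watch the units, because NEURON uses mM and ms. An association rate in per µM per second keeps the same numerical value, but first-order rates in per second must be divided by 1,000. Also make sure your receptor writes ica, since a nonspecific current delivers no calcium, and that only one mechanism writes cai.

NEURON's rxd module is better if you prefer Python or need diffusion into the dendrite. Move to STEPS or MCell only if your question concerns molecular noise or calcium nanodomains.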